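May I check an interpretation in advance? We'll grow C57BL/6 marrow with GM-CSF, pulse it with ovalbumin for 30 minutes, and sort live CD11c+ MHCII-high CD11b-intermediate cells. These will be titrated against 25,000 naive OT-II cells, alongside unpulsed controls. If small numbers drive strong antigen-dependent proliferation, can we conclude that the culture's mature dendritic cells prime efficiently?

You'd be assigning a pooled activity to a cell type on the strength of a gate. That fails when other cells share the markers in appreciable numbers, because their behaviour gets averaged in. In FLT3L marrow cultures, about half the MHCII-high cDC2 gate can be precursors with high uptake and poor priming, so cDC2s there must be sorted as CD115− CX3CR1−, with CD83 indicating maturity.

Your cultures use GM-CSF, however, and their MHCII-high CD11b-intermediate gate contains almost exclusively mature dendritic cells. There is no substantial hidden population to distort the activity per cell. Sort as planned, and if you get that result, attribute the efficient priming to mature dendritic cells.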